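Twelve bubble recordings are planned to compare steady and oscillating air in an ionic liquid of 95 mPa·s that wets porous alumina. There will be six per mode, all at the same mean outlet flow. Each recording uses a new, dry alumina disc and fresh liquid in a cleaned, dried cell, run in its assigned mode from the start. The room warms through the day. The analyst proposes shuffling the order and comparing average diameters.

Write the number-mean diameter from a steady recording as

D = S(1 − c) + g(t) + e,

where S is the true steady diameter, c is fractional shrinkage left by earlier oscillation, g(t) is drift and e is scatter, including differences between discs. An oscillatory recording gives O + g(t) + e.

Shuffling balances drift between modes on average, so the estimated reduction is approximately

R = 1 − O/[S(1 − c)].

When one diffuser serves both modes in a viscous, wetting liquid, reverse pulses probably draw liquid into its pores. Limited evidence puts c around 0.25–0.45, lasting half an hour or possibly until drying. R then comes out too low, and all steady baselines must precede any oscillation.

Here, however, every recording begins with a new, dry disc and fresh liquid. No steady disc has ever experienced oscillation, so c = 0 and R = 1 − O/S.

The analyst should therefore shuffle as proposed, which guards against the warming room. Average the six diameters for each mode, calculate R, and estimate uncertainty from the variation among these independent runs.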